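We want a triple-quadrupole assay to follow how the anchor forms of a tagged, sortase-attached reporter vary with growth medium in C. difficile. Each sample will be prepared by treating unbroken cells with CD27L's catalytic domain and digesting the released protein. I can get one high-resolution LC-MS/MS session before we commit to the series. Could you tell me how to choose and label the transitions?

Use that session to establish the main stem's residue order, because your product ions depend on it. This release method yields stems that start at D-Glu, without the L-Ala an amidase should leave. The main form ends in Ala and adds 372.164 Da, exactly as an untrimmed tripeptide would. An assay designed from the annotation could thus have the right precursor with the wrong name and unsuitable transitions.

The effect is documented for just one overexpressed, tagged protein in one strain, so search your reporter's data with and without L-Ala. End its peptide at the sorting-motif threonine. Include the minor additions of 301.127 Da (alanine-free), 358.149 Da (glycine-ending) and 673.292 Da (a dimer with one alanine).

Next, fragment the main form. Glu comes first if it loses 129.043 Da, leaving y ions at +243.122 Da, and also loses 89.05 Da. An untrimmed stem should lose 71.037 or 200.080 Da instead. Disregard anything the reporter's own residues explain.

Build the transitions from observed, concordant fragments, and label a channel by composition alone whenever its order remains unsettled.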